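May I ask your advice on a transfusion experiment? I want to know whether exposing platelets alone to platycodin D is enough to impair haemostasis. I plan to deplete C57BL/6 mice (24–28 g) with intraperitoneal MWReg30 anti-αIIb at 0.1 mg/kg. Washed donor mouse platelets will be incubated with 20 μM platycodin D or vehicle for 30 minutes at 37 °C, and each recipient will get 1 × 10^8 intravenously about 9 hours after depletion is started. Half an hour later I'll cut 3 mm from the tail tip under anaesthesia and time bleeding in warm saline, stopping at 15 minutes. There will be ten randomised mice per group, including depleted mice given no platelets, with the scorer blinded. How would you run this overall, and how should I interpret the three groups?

The first consideration is whether leftover antibody could clear the donor platelets. A 26 g mouse receives 2.6 µg, or about 10^13 IgG molecules. Its roughly 2 × 10^9 platelets each carry around 10^5 αIIb copies, giving twenty times as many sites as antibodies, before counting megakaryocytes. Over nine hours, most absorbed antibody should therefore bind host platelets and be cleared with them. Continuing peritoneal absorption could leave a little, but rapid clearance probably requires thousands of antibodies per donor platelet, meaning several percent of the dose still free. Major loss within the short assay is therefore unlikely, although saturating doses would be different.

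Next comes the size of the rescue. Transfusing 10^8 platelets into about 2 mL of blood adds at most 5 × 10^7/mL, roughly 5% of normal. Mice need only a small fraction of their platelets for tail haemostasis, so this can suffice, provided depletion is deep enough that surviving host platelets do not already stop the bleeding.

Finally, an unwashed 200 µL dose would carry 4 nmol of platycodin D, initially about 2 µM in blood. Washing after incubation makes that negligible. Because the compound is a membrane-active saponin, intact platelets should then be recounted.

The design is reasonable to run with that wash, matched platelet doses and buffer injections for the no-platelet group. Confirm depletion before transfusion, measure circulating platelets immediately after the assay, and treat 15-minute values as censored. Untransfused mice should bleed longest, and vehicle-treated platelets should shorten bleeding. Given that rescue, longer bleeding with drug-treated platelets at comparable counts shows that platelet exposure alone impairs haemostasis. Lower counts would suggest reduced platelet survival, while equal rescue means no detectable impairment. If vehicle platelets give no benefit, the drug comparison is uninformative and depletion or platelet dose needs adjusting.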